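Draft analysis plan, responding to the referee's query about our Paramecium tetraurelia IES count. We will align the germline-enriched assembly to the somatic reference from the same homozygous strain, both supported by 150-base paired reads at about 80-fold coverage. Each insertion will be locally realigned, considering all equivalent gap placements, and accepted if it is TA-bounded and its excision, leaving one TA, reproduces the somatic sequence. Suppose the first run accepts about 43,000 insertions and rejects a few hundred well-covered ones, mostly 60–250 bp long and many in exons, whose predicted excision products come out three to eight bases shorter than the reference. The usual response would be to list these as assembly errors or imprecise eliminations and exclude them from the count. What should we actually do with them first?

A product that comes out too short means either that one sequence is wrong or that we have removed bases the cell keeps. Assembly error is possible, but at 80-fold coverage, with reads or pairs spanning most of these insertions, it is a poor explanation for hundreds of similar small deficits. Allelic differences are unlikely in a homozygous strain. A boundary sliding within a short repeat won't explain them either, since we already consider equivalent placements, and sliding a gap doesn't change the product's length.

What about imprecise elimination? That mostly affects larger, repetitive regions and leaves heterogeneous junctions. Many of our cases lie in exons, where losing four, five, seven or eight bases would break the reading frame. Besides, the somatic reference has those bases. It is only our prediction that loses them.

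So where does the cell get them? Our rule treats each insertion as one excision, and nothing in the pipeline tests that. If two IESs flank a few retained bases, an aligner may well prefer one long gap to two gaps separated by a tiny match. Let's write the germline as left flank, TA, first interior, TA, spacer, TA, second interior, TA, right flank. Two excisions leave TA, spacer, TA between the flanks, whereas one excision between the outer boundaries leaves only TA. A spacer of one to six bases therefore gives exactly our deficit of three to eight. The lengths fit too, since the shortest IESs are about 26 bp and a pair would start near 60. If this is right, excluding these loci would give us a tidy count that misses two real IESs at each.

We should therefore first refit the rejects allowing two excisions, requiring both to be TA-bounded, of plausible IES length, and together to reproduce the somatic sequence exactly. Short matches arise easily in AT-rich DNA, so we should run the same search with the missing bases swapped between loci with equal deficits, and see whether the true pairings succeed more often and give better matches to the IES end consensus.

I think closely spaced pairs are the likeliest explanation, though that remains an inference until the refit. We count each supported pair as two IESs and report the remainder as unresolved.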